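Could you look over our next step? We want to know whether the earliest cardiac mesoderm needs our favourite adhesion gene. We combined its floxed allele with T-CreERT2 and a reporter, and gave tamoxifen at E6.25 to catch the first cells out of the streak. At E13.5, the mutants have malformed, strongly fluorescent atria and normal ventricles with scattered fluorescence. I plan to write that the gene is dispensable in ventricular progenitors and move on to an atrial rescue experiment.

Your ventricles may simply have escaped deletion. Their progenitors leave while T is weak, whereas atrial progenitors follow with more Cre while tamoxifen is still active. Advancing the dose by a day would give only sparse recombination.

In reporter controls, delay dosing stepwise and identify the early population by which chamber loses label first. Then target it with a driver that atrial progenitors lack, such as Foxa2-CreERT2. That driver also hits endoderm, axial mesoderm and outflow tract, and covers only about a tenth of the ventricles, so confirm deletion and score individual mutant cells before claiming dispensability.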